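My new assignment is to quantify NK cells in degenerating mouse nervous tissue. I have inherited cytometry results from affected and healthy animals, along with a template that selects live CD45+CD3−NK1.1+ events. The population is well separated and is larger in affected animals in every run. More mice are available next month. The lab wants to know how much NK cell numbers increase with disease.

First I need to know what these events are, since a reproducible stain can reproducibly include another lineage. In symptomatic SOD1-G93A cord, NK1.1 can mark both microglia and CD45-high F4/80+ myeloid cells. Induction of its gene, Klrb1c, in microglia argues against mere antibody sticking. Even calling my population “innate lymphoid cells” would claim too much.

This rests on little evidence from one model, with disagreement among labs, so I will test it next month. I will add CX3CR1, F4/80, CD11b, NKp46 and CD49b. Before looking at NK1.1, I will set apart CD45-intermediate CX3CR1+ microglia and CD45-high cells bearing CX3CR1 or F4/80. Of the remainder, I will count CD3−NK1.1+NKp46+CD49b+ cells, whatever their CD11b level.

For every compartment, I will multiply total cells by the fraction above its own NK1.1 background, then subtract the healthy value. That shows where the excess lies. A real NK increase should persist outside the myeloid gates and appear in NKp46-stained sections. Meanwhile, I will label the inherited results by their markers and state that lineage is unresolved.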